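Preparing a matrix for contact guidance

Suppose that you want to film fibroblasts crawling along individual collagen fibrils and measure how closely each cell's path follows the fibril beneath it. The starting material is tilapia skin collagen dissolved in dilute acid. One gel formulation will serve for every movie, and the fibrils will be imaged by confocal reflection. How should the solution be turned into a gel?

Most people would neutralize the cold solution and let it warm, and here they would be right. A different task, grading stiffness by setting acidic tilapia collagen directly with the crosslinkers EDC and NHS, calls for an NHS:EDC ratio of 0.1, as the customary 0.5 or 1 gives a narrower, less regular range. But that route yields no detectable fibrils, and these cells need fibrils to follow. Neutralization produces distinct ones. Bring the collagen to physiological salt and about pH 7.4 on ice, then warm it gently until it sets.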